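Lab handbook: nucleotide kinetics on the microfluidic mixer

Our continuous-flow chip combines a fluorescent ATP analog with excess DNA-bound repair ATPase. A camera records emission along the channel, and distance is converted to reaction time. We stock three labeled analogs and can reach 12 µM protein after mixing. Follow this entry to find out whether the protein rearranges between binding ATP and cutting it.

A quick run with the brightest analog may suggest that nothing follows binding even when a rearrangement occurs. Weakly held diphosphate leaves and dims. If cleavage and release are fast, this dimming keeps pace with the rearrangement and can cancel its rise, along a channel just as in a cuvette.

1. Measure each labeled diphosphate's binding to the protein-DNA complex, because neither Km nor triphosphate affinity tells you whether product stays bound. Fit kobs = kon[diphosphate] + koff and calculate Kd = koff/kon. Intercepts are imprecise, so confirm koff with an unlabeled ADP chase.

2. Pick the analog whose diphosphate Kd lies furthest below the mixed protein concentration. This choice matters most. Retention is about [E]/([E] + Kd), so 12 µM protein holds 92% at a Kd of 1 µM but only 25% at 36 µM. Rapid dissociation is harmless if rebinding maintains occupancy.

3. Confirm that the triphosphate is hydrolyzed and binds several times faster than the next step, so that the phases separate.

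4. Use saturating DNA and as much protein as practical, at least four- to fivefold over nucleotide, to keep the product bound.

5. Flow the diphosphate under identical conditions. Matching final fluorescence supports a shared product complex.

6. Time cleavage by quench-flow and phosphate release with a biosensor. If both match the slow optical phase, either cleavage or an earlier step could set the pace.

7. Establish the order with identically labeled ATPγS, after checking that hydrolysis is negligible during transit. A surviving slow phase supports rearrangement before cleavage. Its rate should level off with protein concentration, and it should persist with a single-isomer label, since binding and isomer mixtures can also produce phases.

Report rates as specific to the analog, and remember that dyes may sense different motions. If no diphosphate is retained well, model release explicitly and do not read a flat profile as an absent step. Skip this selection rule when release is what you want to observe.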